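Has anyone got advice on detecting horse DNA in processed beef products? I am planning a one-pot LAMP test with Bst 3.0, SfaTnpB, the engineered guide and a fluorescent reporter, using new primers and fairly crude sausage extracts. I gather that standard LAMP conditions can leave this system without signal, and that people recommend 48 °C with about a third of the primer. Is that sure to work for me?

It is the right starting point and I would expect it to work, but crude sausage extract needs checking. The conditions hold for several targets and for clinical and veterinary samples.

You have the effect right. At full primer and polymerase strength, 54–65 °C gives amplification with no reporter response. Those two components together inhibit SfaTnpB, and the chances are that heat compounding this causes much of the loss once you reach 60 °C. The diluted mix detects best at 46–48 °C, comfortably under the nuclease's solo limit of about 55 °C.

Put 1.2 μl primer mix and 1 μl polymerase in 35 μl, with nuclease, guide and reporter at 250, 750 and 250 nM. Give it 40 minutes at 48 °C and 5 at 80 °C. Go by fluorescence, as successful tubes may show nothing on a gel.

Dilute horse DNA in both buffer and horse-free sausage extract, aiming for a few target copies per microlitre. Include beef-only and no-template controls, and compare some products by qPCR. If sensitivity holds and the negatives stay dark, adopt it.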